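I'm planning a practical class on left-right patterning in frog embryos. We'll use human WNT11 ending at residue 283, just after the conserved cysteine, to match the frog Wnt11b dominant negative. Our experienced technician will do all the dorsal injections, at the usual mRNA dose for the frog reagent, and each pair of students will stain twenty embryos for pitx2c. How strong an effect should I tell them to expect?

Poor aim would be the first worry in a class, but your technician's doing the injections takes care of that. What I would question is the assumption that two relatives, cut at the same place, make equally good inhibitors. Shortening a protein can change how much of it accumulates, and conservation around the cut doesn't guarantee that both will tolerate it.

You are taking both the endpoint and the dose from the frog reagent, so expect a weaker effect than it gives. The 283-residue human protein reaches only low levels in these embryos, probably because it is unstable. There is no dependable potency ratio from which to calculate your rate. With twenty embryos, some pairs could see so little change that they decide Wnt11 has no role in laterality.

A good endpoint for one ortholog can be a poor one for another. Removing 12 more residues, cysteine included, brings human WNT11 to roughly full-length abundance and makes its mRNA about as effective as the frog reagent, yet that same trim weakens frog Wnt11b.

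Before term, make the 271- and 283-residue forms and a neighbour or two, each ending directly in a stop. Inject equal doses into siblings beside full-length WNT11 and the frog inhibitor. Compare the human proteins by western blot, using a shared epitope and a loading control. Choose an abundant one that increases absent pitx2c, counting bilateral expression separately because it points to excess activity. Then use that construct's pilot rate to decide how many embryos each pair needs.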